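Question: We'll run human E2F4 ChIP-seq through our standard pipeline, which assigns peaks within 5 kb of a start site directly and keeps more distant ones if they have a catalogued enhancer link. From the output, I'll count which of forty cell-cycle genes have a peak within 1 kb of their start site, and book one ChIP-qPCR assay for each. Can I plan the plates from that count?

Best answer: Part of your pipeline admits data only when a database recognises them, and any such step loses real observations where the database is thin. You probably will lose true distal sites. In a gene set enrichment analysis that would cost sensitivity, and you'd want to rescue unlinked peaks by assigning them to the nearest gene.

To affect your booking, though, a discarded peak would have to be one you'd otherwise count. Everything discarded lies more than 5 kb from a start site, and everything you count lies within 1 kb. Restoring every missing distal peak would leave your number exactly the same. Run the pipeline as it stands and plan the plates from its count.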